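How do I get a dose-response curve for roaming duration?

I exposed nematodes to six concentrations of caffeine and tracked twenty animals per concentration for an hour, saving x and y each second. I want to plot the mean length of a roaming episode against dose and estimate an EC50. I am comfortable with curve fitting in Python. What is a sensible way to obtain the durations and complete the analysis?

**Best answer**

Get the segmentation right before fitting any curve. Default Gaussian hidden Markov models can chop minutes of roaming into seconds, because rare extreme frames compel switches. Logging the data does not cure this, and your EC50 could then describe jerkiness.

Replace the Gaussian log emission with −½ log|S| − 3.5 log(1+q/5), a Student's t for two features. Here S is 0.6 times the covariance, and q is squared Mahalanobis distance from the state mean using S.

Those features are speed and acceleration, transformed as asinh(value/noise), with noise measured from a motionless worm. They covary during dwelling. Skip the noisy turning angle and add a Bernoulli term for reversals, meaning v₁·v₂ < 0. On those frames, calculate acceleration from the velocities' sum instead of their difference.

Train across all doses with tied covariance and a frozen switch probability of Δt/τ, then free both for one final pass. Decode, average durations per animal, and fit your curve.

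Try τ = 86,400 s and 300 s and report both EC50s, since durations can move severalfold. Fit individuals too, in case caffeine alters roaming speed itself.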